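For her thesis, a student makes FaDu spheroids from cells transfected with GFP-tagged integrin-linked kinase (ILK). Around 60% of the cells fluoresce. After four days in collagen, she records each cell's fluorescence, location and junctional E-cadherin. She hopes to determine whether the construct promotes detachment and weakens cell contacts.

**1. If most escaping cells lack GFP, can she conclude that ILK restrains escape?**

She cannot. Nonfluorescent cells share contacts and surroundings with expressing cells, and may respond more strongly than those cells do. ILK could then raise total escape while appearing to suppress it within each spheroid.

**2. What should she compare?**

She needs separate GFP-only spheroids of similar size and transfection efficiency. For each independent transfection, she calculates D = detached/counted, then D(ILK) − D(GFP-only) for the entire population, for fluorescent cells and for nonfluorescent cells. She leads with the entire population and uses the subgroups to locate the response. She compares E-cadherin in the same three ways, holding position and imaging settings constant.

**3. What would extra detachment among nonfluorescent cells establish?**

It would disqualify them as a baseline and be consistent with an influence on neighbors. It would not exclude weak expression or plasmid loss. To settle that, she should add labeled, never-transfected cells to both kinds of spheroid and compare their detachment.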